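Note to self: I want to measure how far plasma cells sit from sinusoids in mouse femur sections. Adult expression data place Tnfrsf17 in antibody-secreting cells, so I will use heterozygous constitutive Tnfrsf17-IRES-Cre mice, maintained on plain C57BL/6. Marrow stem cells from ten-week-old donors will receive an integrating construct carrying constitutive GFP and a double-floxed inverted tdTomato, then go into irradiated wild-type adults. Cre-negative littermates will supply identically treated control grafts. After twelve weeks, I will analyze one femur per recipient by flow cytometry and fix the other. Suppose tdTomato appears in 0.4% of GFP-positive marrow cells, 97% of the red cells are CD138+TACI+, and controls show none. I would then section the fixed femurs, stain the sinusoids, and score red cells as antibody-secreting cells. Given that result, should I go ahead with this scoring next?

A red cell is one in which Cre has acted at some point, either in that cell or in an ancestor. The inversion is permanent, so adult expression data alone cannot tell me that red means antibody-secreting. Could Tnfrsf17 have been briefly active in the embryo, or in an early blood precursor? With an inherited reporter, that could label whole lineages. But my reporter only enters the cells when the donors are ten weeks old, so any earlier Cre had nothing to flip.

That leaves Cre activity during transduction or reconstitution. A flipped stem or progenitor cell would pass the colour to its descendants, and I would see red granulocytes, monocytes or developing B cells. Instead, only 0.4% of GFP-positive cells are red, a plausible frequency for marrow plasma cells, and 97% of those carry both CD138 and TACI. Leaky expression or recombination during vector preparation should also appear in the Cre-negative grafts, which show none.

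The remaining 3% could include cells just outside my gates as well as a few wrongly labelled ones. Even if all were wrong, they would do little to a median distance, though I would not build a claim on a handful of outliers. The flow result also comes from the opposite femurs of the same animals at the same time, so I have little reason to expect a different red population in the sections. Adding CD138 staining throughout would cost a channel and some optimization to answer a question I have largely settled.

Some plasma cells will be unlabelled, including host survivors and donor cells with an absent or silenced construct. That would spoil a total count, but I can measure the distance from a red cell to a sinusoid without seeing every other plasma cell. Since irradiation can remodel sinusoids, I will describe the distances as those of donor-derived cells in reconstituted marrow.

I am confident in the label for this purpose. I will section the femurs, stain the sinusoids and score red cells as antibody-secreting cells, as planned.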